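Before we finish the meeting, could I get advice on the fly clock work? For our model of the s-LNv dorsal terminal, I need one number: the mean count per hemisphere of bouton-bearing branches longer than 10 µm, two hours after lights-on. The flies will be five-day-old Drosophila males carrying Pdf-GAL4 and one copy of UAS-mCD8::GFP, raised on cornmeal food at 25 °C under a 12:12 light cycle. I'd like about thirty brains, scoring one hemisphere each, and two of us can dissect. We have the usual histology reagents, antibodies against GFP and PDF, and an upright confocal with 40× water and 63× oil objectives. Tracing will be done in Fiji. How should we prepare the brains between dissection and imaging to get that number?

The usual route is a fixed, immunostained whole mount, so I would ask whether that could change your count. Fixation can break or lose very fine membrane protrusions, which would argue for live imaging if you wanted filopodia. Bouton-bearing branches over 10 µm are much sturdier and should survive formaldehyde well. Live imaging would also leave you with thirty brains either queuing for one microscope while their terminals remodel, or spread over many mornings. Fixation holds them at the time you want.

Timing still matters, but the daily remodelling takes hours. Assuming three minutes per brain, two of you need about 45 minutes, which can be centred on two hours after lights-on, provided brains go into fixative as they come out.

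Too little fixation leaves axons fragile, while too much reduces staining and raises background. A brain this small fixes well in about half an hour. Likewise, detergent admits antibodies but extracts membrane, yet crosslinked mCD8::GFP stays in place at ordinary Triton concentrations. One copy might leave thin shafts dim, which anti-GFP staining remedies. PDF is concentrated in puncta, so it will help identify terminals and boutons, but GFP should define branch continuity and length.

Mounting has the most direct bearing on a length threshold. Dehydration and solvent clearing shrink tissue and could push branches below 10 µm, while a coverslip resting on the brain distorts the arbor. These terminals lie close enough to the posterior surface that you do not need solvent clearing, and a supported glycerol mount suits the 63× oil objective.

I am confident that the standard preparation will serve. Dissect in cold PBS and fix each brain promptly in 4% paraformaldehyde for 25 to 30 minutes at room temperature. Wash in PBS with 0.3% Triton X-100, block in 5% normal serum, and incubate with anti-GFP and anti-PDF for one or two nights at 4 °C. Wash, apply secondaries overnight, wash again and equilibrate in glycerol antifade. Mount posterior side up with spacers, ready for 63× stacks and three-dimensional tracing of the GFP channel.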